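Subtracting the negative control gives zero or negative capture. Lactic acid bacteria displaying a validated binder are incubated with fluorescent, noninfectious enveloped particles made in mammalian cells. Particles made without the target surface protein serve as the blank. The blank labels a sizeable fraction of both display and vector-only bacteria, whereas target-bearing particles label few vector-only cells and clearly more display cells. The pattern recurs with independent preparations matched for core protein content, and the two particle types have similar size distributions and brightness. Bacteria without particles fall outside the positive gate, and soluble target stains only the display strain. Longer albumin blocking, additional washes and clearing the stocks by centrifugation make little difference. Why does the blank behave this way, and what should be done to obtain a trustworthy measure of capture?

The blank is stickier than the target-bearing particles, so the subtraction is invalid. It still carries producer-cell glycoproteins, which may be more exposed or abundant without the target. These probably bind bacterial lectins, which albumin doesn't block, although exposed lipids or host proteins could also contribute. Matching core protein, size and brightness controls for none of this.

Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to the binding and wash buffer as a competing sugar, unless your binder recognises mannose. Test both particles on both strains, with and without it. The blank should become low on both strains while capture barely changes. If so, use it for all samples and controls. If not, titrate it or try other sugars, since lectins vary between strains.

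Even with sugar, measure capture as display minus vector-only signal with the same target-bearing preparation. Run three or four particle doses with fixed cell numbers, over at least three independent experiments, and report both percent positive and whole-population fluorescence. Show the blank alongside, unsubtracted.

To establish specificity, preincubate the bacteria with excess unlabelled soluble target, starting around 100 times the binder's Kd, and keep it present during binding. Capture should fall towards the vector-only level, while an unrelated protein should have no effect. Multivalent particles can resist competition, so if inhibition is partial, add a strain displaying an irrelevant or nonbinding binder at a similar level.

If the blank stays sticky and you still need a particle control, use particles carrying the target with its epitope mutated or, failing that, an unrelated protein of similar size and glycosylation. Accept them only if they bind vector-only cells about as weakly as the target-bearing particles do.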